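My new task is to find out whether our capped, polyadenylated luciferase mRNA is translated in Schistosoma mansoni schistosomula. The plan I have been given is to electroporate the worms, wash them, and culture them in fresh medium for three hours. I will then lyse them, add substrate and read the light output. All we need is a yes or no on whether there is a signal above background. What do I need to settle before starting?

I should pulse and wash just as planned. The sequence gave me pause, because it works badly for long-dsRNA knockdown in newly transformed schistosomula. There, strong silencing depends on leaving dsRNA in the medium, and soaking alone for six days outperforms a pulse and a rinse, although labs differ on this and I would check it on my own target.

This job involves no dsRNA and no lasting knockdown. I need only enough intact mRNA inside cells to make detectable enzyme within a few hours. Electroporation is a standard way to achieve that, and luciferase is a sensitive reporter. Unprotected mRNA left in serum-containing medium would soon be degraded anyway.

I will use RNase-free materials, put equal numbers of worms in each cuvette, and include worms pulsed without mRNA to define the background. A little purified luciferase will confirm that the substrate and reader work. A signal reproducibly above background will count as translation. I will book the luminometer for three hours after the pulse and keep the protocol as it is.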